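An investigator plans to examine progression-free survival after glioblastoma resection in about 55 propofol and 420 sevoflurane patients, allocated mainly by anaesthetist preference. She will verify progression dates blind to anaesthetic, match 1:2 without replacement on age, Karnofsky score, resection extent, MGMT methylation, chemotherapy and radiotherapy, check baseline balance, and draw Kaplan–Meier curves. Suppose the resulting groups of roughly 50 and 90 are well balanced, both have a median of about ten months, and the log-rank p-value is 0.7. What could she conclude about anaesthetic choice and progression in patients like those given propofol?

If this result proved wrong despite good balance, where would I look? Discarding about 70% of patients sounds worrying, but almost all were surplus sevoflurane controls. She keeps roughly 50 of 55 propofol patients, the population she is asking about, and that small group limits precision anyway. Restoring every control would narrow the interval by only roughly 15%, while reintroducing imbalance.

What the balance table cannot show is unmeasured confounding, such as anaesthetists working with particular surgeons or tumour locations. It also cannot show whether anaesthetic influenced who received postoperative chemotherapy or radiotherapy, in which case matching would remove part of its effect. To conceal a large benefit, either influence would have to be strong. With allocation mainly by preference, the major prognostic factors matched and adjuvant treatment largely following protocol, I think that unlikely.

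Missing a modest effect by chance is more plausible. Assuming roughly 120 progressions or deaths, I estimate a standard error of about 0.19 for the log hazard ratio. An estimate near one would then have a 95% interval of roughly 0.7 to 1.45, which still includes clinically worthwhile differences.

She could conclude that, in patients like those given propofol, there is no evidence that anaesthetic choice is associated with progression-free survival, with medians of about ten months under either agent. She should report the hazard ratio and its interval, accounting for matching. The result argues against a large effect and gives no reason to choose either agent to delay progression, but it does not establish equivalence.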